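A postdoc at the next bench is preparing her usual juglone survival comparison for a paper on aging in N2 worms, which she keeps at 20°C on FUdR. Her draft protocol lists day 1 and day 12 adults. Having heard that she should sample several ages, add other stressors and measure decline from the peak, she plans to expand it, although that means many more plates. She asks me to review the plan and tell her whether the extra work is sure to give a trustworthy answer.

Yes, it fixes the baseline problem, though it won't guarantee a peak on a particular day, because results differ between labs. Under her conditions, juglone resistance climbs until about day 3 and then falls, and day 1 adults survive worse than day 12 adults. Her draft would therefore show an apparent gain with age. The youngest adults may take up more juglone, or their defenses may still be strengthening, but the expanded design works in either case. I recommend the following steps.

1. Pilot the full age series, which matters more than anything else here. Stagger synchronized cohorts at 20°C so that days 1, 3, 5, 8 and 12 fall on one date, using 25 µM FUdR from adulthood to prevent internal hatching.
2. For each assay, prepare at least three biological replicates of 20 worms per age.
3. Run three plate assays in parallel. Score fresh 240 µM juglone hourly, 2 mM paraquat with 25 µM FUdR daily, and 37°C heat hourly for 8 hours.
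4. Repeat days 1 and 2 without FUdR for juglone and heat. The early juglone rise occurs either way, but FUdR can improve heat survival. Report the conditions separately if it changes the ranking.
5. Analyze the hourly assays by repeated measures ANOVA and paraquat by log-rank test.
6. Compare the age rankings and give each assay its own baseline. Paraquat resistance also peaks near day 3, without the unusual day 1 sensitivity, while day 1 remains valid for 37°C heat.

She should expect the pilot to select day 3 for both oxidants and retain day 1 for heat. With that result, she can cut the paper's experiments back to two groups, comparing day 12 with day 3 on the oxidants and with day 1 on heat.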